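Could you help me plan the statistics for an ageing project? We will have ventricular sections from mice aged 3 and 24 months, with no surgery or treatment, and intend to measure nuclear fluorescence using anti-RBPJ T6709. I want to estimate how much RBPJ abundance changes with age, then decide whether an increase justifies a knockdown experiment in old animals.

Those fluorescence values will come from whatever RBPJ the antibody manages to detect. In resting adult mouse heart, T6709 detects almost none, although the protein is there. Infarction or pressure overload makes it stain brightly while total-RBPJ staining stays much the same. If the clone favours the Notch-activated complex, an age difference in signalling could masquerade as a difference in abundance.

Settle the stain before the statistics. Experience with T6709 is uneven across labs, so compare it with a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal, on consecutive sections at both ages. Include no-primary controls and any knockout heart you can obtain. Look especially at whether young nuclei stain clearly with each antibody.

For the main experiment, mix ages within staining batches, fix the imaging settings, and assess background at each age, since old myocardium is more autofluorescent. Average nuclear intensity within each mouse and estimate the age difference with a confidence interval. Commit to the knockdown on these grounds only if the increase appears with the total-RBPJ antibody.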